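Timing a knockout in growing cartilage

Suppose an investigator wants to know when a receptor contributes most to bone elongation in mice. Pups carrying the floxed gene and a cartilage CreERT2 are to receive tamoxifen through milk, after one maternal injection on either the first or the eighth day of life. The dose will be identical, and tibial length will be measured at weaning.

Identical doses do not guarantee identical knockouts. In kidney, this delay cuts measured Pkd1 deletion from roughly a quarter to around 1%. If maturation alters Cre activity or its access to DNA, cartilage could be affected too. The investigator therefore quantifies receptor deletion in cartilage for both days, designing the later assay for 1% or less. Both need confirmation by calibrated counting of recombined junctions, since inside/outside copy ratios treat persisting excised circles as unrecombined. Where the later group falls short, dosing or timing is revised and deletion remeasured before tibiae are compared.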